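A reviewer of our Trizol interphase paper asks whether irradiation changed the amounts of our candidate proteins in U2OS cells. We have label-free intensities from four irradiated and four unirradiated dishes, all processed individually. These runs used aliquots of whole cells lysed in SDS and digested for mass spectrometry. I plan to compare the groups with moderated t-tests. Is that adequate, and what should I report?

Your planned comparison is appropriate. Individual processing becomes a problem at the interphase, where UV-generated complexes increase free-protein recovery and make the unirradiated background misleadingly small. These aliquots never underwent phase separation, so that bias cannot arise, and isotope pooling is unnecessary for this question.

Log-transform and normalize the intensities, run the moderated tests, and control the false discovery rate. Report each candidate's fold change with its confidence interval, so the reviewer can see how large a change remains plausible. Present the result as a check on total abundance.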